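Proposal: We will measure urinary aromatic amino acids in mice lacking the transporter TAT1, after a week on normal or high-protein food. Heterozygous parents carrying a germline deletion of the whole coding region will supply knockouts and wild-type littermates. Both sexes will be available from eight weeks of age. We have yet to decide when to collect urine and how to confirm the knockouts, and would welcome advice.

Review: This design takes a genetic change as proof of zero activity, which misleads whenever working product survives the change. Kidney transporters can be troublesome in this way. After induced deletion of LAT4, most of its cortical protein is still present at two weeks, so early urine understates the defect. That calls for a wait of about five weeks and a separate cortical blot.

Such carryover requires cells that once had a working gene. Your knockouts inherit two deleted copies, so their kidneys have never made TAT1 and have none to clear.

Confirm genotypes by routine PCR on ear biopsies, testing for both alleles. Start the diets at eight weeks, habituate the mice to metabolic cages during the last three days of adaptation, and collect urine at the end of that week.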